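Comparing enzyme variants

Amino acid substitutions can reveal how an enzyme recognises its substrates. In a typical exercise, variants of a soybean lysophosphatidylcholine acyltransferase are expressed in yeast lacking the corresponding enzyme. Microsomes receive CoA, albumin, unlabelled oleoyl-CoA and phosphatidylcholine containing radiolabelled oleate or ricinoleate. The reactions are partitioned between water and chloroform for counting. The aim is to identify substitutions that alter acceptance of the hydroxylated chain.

Acyl-CoA counts alone make even active variants appear to reject ricinoleate. Yeast thioesterases cleave its CoA ester about five times faster than oleoyl-CoA, and neither albumin nor unlabelled acyl-CoA preserves it. Therefore, count both the free acid, separated chromatographically from the chloroform phase, and the acyl-CoA in the washed aqueous phase and protein. Add these, subtract the empty-vector total, and divide by specific radioactivity. Before comparing variants, confirm that dithionitrobenzoic acid, in excess over thiols, nearly abolishes both products. This reagent scavenges CoA and so distinguishes transfer from phospholipase action.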